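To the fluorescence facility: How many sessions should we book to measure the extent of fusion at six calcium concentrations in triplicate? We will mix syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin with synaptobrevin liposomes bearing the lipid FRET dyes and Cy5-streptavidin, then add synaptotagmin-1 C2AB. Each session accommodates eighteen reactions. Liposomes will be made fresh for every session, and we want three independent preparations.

Ageing liposomes are the usual scheduling concern, but your fresh batches dispose of that. What affects the booking is that the reporters always sit on the same partners. When a discretionary choice is built into every run, the runs can agree closely while sharing a large bias. Chemists meet this when calculating magnetic shielding in excited molecules: a ring's classification can change with the computational method, for reasons not established, although the internal diagnostics look healthy.

Your labelling scheme is their method, and your triplicates are their diagnostics. With C2AB and calcium, your arrangement can respond strongly where the opposite one responds weakly. Three sessions could therefore yield a tidy calcium curve whose height you would mistake for the amount of fusion.

Please book six sessions, because both lipid and content amplitudes need testing with the probes exchanged. Alongside your planned batches, prepare syntaxin-1–SNAP-25 liposomes with the dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. Use 1.5 mol% of each dye and load each content probe at 4 µM. Check that corresponding batches match in size, protein and lipid, and run both orientations at three calcium concentrations per session. Plot separate curves. If they diverge beyond preparation variability, neither curve nor their mean gives the extent of fusion.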